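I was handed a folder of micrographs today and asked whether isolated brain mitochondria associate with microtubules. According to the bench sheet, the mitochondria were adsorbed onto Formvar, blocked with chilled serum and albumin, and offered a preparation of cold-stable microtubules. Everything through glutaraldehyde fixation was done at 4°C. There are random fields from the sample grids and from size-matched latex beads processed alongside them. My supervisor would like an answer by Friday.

If I rushed and called every touch binding, I would include chance overlaps, so I need the beads. Do I also need new grids? Film blocked in the cold can be sticky for microtubules when warmed to 37°C, and that calls for blocking again at the warmer temperature. But these grids stayed at 4°C through fixation, so that concern does not apply. I will score the existing images as usual, dividing contacted particles by total particles for each group. If mitochondria clearly exceed beads, I will report support for association.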